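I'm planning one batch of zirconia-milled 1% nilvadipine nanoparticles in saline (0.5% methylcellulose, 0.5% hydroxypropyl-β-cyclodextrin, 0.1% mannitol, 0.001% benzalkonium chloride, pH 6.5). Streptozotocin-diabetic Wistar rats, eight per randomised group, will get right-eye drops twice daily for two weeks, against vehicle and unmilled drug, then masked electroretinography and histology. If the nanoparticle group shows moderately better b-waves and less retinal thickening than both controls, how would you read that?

Let's line up the groups. Vehicle accounts for the preservative, cyclodextrin and handling, while unmilled drug adds the same nominal nilvadipine dose. Assuming the same vehicle throughout, what remains is milling and whatever comes with it.

Could our particles clump or settle over two weeks? By a rough Stokes estimate, 100 nm particles sink about 0.1 mm a day, and methylcellulose helps keep them apart. Substantial clumping would make them behave more like unmilled drug, shrinking the advantage we saw, so it is a poor explanation for a positive result. Sizing the batch at the start and end would document this.

Settling doesn't cancel between groups, though. Particles of several micrometres sink thousands of times faster, so we could underdose the unmilled group. That takes hours, against seconds between shaking and dosing, so ordinary resuspension should make the error small. We can assay dispensed drops from both bottles.

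Milling may also add traces of zirconia that neither control receives. But this poorly soluble debris would have to both improve retinal function and limit thickening from the eye's surface, which is far less plausible than better delivery of a calcium-channel blocker.

We would read this as moderate protection against early diabetic retinal changes, with nanoparticle nilvadipine outperforming unmilled drug, most likely through faster dissolution and better retention and uptake. The agreement between function and histology strengthens that reading. It applies to this batch over two weeks, and we would need tissue drug levels to establish the delivery route or show that intact particles reach the retina.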